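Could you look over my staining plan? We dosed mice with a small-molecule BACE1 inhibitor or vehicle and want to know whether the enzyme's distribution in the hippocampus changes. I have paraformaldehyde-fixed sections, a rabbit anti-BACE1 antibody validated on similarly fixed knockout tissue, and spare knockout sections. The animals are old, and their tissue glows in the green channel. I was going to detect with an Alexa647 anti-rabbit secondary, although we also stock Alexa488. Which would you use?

Use the Alexa647 secondary.

Dye choice can decide whether a stain binds when the dye is attached to a small inhibitor. The two are then similar in size, and the dye acts as part of the ligand even on a solvent-exposed linker. Alexa647 can weaken such a probe enough to make it a poor stain, so you would choose for binding before considering background. Your inhibitor, however, is just the treatment. The dye sits on a large secondary antibody, and recognition of BACE1 is left to a primary that already works in fixed tissue. You can choose the color on optical grounds.

1. Image an unstained section in the far-red channel. Lipofuscin in old brain emits broadly, so some background may remain.

2. Permeabilize and block as in the validated protocol, including antigen retrieval if it was used. Process treated and vehicle sections together so that batch differences do not resemble a drug effect.

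3. Apply the primary at its established dilution and incubation time. Include a knockout section to check specificity, and omit the primary from another section to check the secondary.

4. Wash, then apply the Alexa647 secondary at the supplier's recommended dilution, protected from light. Wash again and mount in a compatible antifade medium.

5. Set the exposure on the brightest sample without saturating the detector. Keep those settings for every section, including the controls.

6. Outline matched hippocampal regions while blind to treatment, subtract background, and compare the distribution of signal. Treat each mouse as one replicate.

There is no need to compare dyes in an enzyme assay or move into your noisy green channel. If the controls are clean, carry on with the full set.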